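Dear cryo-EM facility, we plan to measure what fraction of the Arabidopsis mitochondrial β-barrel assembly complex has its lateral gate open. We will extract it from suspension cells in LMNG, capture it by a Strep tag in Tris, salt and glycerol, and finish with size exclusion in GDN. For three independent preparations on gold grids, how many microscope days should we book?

Thank you for writing. The booking depends on your sample, because you will be counting conformations in a complex taken out of its membrane. Freed from the bilayer, particles can meet in any orientation and stick through exposed surfaces, and the contact may favour one shape.

The fungal version of your complex, SAM, does this in ordinary buffers, forming inverted dimers through its barrel edge strands, with the gates open. For the plant complex that is only a suspicion, but if it holds, all three replicates could agree on an inflated open fraction. Rejecting the pairs afterwards would waste much of your beam time.

Fungal SAM shifts toward single copies when 200 mM arginine is present from solubilization through affinity elution, probably because nonspecific contacts weaken. Please split a pilot batch and purify it with and without that addition, checking the pH and leaving arginine out of size exclusion. Compare the final concentrates by blue-native PAGE, and confirm the subunits by SDS-PAGE. If pairs persist, screen other additives for thermal stability and aggregation, then test the hits from extraction onward. Book one screening session for now, and we will schedule the replicates once class averages show mostly single complexes.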